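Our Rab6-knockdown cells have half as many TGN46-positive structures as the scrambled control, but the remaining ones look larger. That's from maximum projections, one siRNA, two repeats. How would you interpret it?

My best guess is that a similar amount of TGN46-positive membrane has become more clustered, so that it is counted as fewer, larger objects. That is plausible for Rab6, which helps transport carriers leave the Golgi and influences Golgi organisation. However, your data can't yet distinguish clustering from fusion or loss of small structures.

I would check the measurement first. Maximum projections merge objects at different depths, so rounder cells or a more compact Golgi could produce both results. Segment the original stacks in 3D with one thresholding rule, and measure object number, individual volumes, total volume and total TGN46 intensity per cell. Check that the result survives modest threshold changes and that the bright regions aren't saturated.

If total volume and intensity hold steady while the large objects grow, that supports clustering or fusion. If small peripheral spots disappear and the central signal increases, reduced carrier budding is a good candidate. If total intensity falls, dim objects may simply be dropping below threshold, raising the average size without anything growing. In that case, blot for TGN46 and look for diversion to lysosomes or the cell surface, since it cycles through both the plasma membrane and endosomes.

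The other main uncertainty is an off-target effect. Repeat with a second, independent siRNA, confirm depletion by blot, and ideally rescue with siRNA-resistant Rab6 at low expression. Check whether your siRNAs target both Rab6A and Rab6A′. Aim for at least three independent experiments with 30 to 50 cells per condition at matched density, and run statistics on the experiment means. Co-stain for GM130 and golgin-97 to see whether the change affects the whole Golgi, the TGN or just TGN46.

For now, I would report fewer, apparently larger TGN46-positive structures as a preliminary observation. Claiming that the TGN itself is swollen or fused would need super-resolution or electron microscopy.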